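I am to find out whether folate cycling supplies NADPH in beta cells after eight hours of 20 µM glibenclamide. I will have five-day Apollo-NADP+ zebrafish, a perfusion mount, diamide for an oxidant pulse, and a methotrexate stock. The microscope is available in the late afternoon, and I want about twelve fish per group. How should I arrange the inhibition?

My answer will be the difference made by one inhibitor, on a signal that reflects both making and removing something. If the drug touches both sides, I could see nothing, or the opposite of what I expect. I remember that aminooxyacetate, meant to block bacterial sulfide production, can raise the gas, probably by inhibiting enzymes that consume it.

My sensor follows NADP+, which folate cycling reduces and NAD kinase makes. Stress seems to expand the pool, and lengthy methotrexate treatment may prevent that through the kinase. Dosing everything together in the morning would give me a false negative.

I couldn't deduce the schedule from that, but in this system eight-hour methotrexate erases an effect that one hour reveals. So I'll keep the full stress and add 50 µM methotrexate or vehicle seven hours in, staggering the fish. I would have guessed at slower recovery, but half-time doesn't detectably move. I'll look for a plateau below baseline after ten minutes of washout.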